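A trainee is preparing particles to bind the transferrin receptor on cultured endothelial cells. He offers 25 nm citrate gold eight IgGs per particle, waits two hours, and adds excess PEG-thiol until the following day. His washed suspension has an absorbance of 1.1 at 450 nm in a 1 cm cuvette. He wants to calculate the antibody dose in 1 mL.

Absorbance counts the gold, while the antibody content depends on what survives coating and washing.

Question 1. Can he multiply the particle count by eight?

No. Prolonged excess thiol can take adsorbed IgG below detection, probably by displacement, even from an unsaturated surface coated in advance. Findings are inconsistent across laboratories, so he should assay this batch beside a linked one.

Question 2. How does he make the linked batch?

He treats IgG overnight with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, in HEPES-buffered saline at pH 8.6 and 4 °C. He then repeats his coating procedure in the cold. The sulfur anchor should hold approximately half the input.

Question 3. How does he obtain the real dose?

He strips 1 mL with DTT, heats it in SDS for 15 minutes at 95 °C, and removes the gold. Fluorescent SDS-PAGE with native and PEGylated IgG standards gives the mass. At 1.1 × 10⁹ M⁻¹ cm⁻¹, his sample contains 1 pmol of particles, so each 0.15 µg recovered represents one IgG per particle.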